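Why might a process falter when all its ingredients have been supplied? An electrode can set a polymer into gel by oxidizing a dissolved mediator. With live bacteria present, however, a low mediator concentration gives almost no gel, probably because the cells intercept the oxidized mediator.

In a developing fly wing, an excess of one activated receptor can depress the signal from a related receptor, probably by drawing off a partner that both use. In each case, a second consumer seems to leave the first one short.

**Exercise**

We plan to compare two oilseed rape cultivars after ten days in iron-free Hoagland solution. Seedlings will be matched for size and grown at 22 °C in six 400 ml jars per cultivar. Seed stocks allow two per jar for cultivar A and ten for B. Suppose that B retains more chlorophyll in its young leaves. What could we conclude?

**Solution**

The groups differ in how many consumers divide an equal provision, so they may respond differently even if they are biologically alike. B's extra seedlings correspond to the bacteria and the excess receptor. Dissolved nutrients correspond to the mediator and the partner, and each B seedling has one fifth of A's allowance.

The direction of the bias must be learned from plants. Crowded, iron-starved Arabidopsis stays greener. If rape does too, B could seem more tolerant merely through having more neighbours, so we could not credit its genotype.

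The likely explanation in Arabidopsis is that induced iron-uptake transporters also carry manganese and zinc, which intensify yellowing, and that crowding reduces their accumulation. Grow both cultivars at one seedling per 400 ml, with both metals at full strength and iron-supplied controls. Also grow B at ten per jar. If density is responsible, those plants should be greener than solitary B plants and contain less manganese and zinc. Rank the cultivars only at equal density.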